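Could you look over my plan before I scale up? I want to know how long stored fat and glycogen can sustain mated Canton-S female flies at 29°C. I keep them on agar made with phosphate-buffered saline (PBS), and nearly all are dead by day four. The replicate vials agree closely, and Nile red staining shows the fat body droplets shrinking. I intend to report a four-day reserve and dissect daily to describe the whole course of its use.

Change the medium first. Flies on PBS agar can die before their reserves require it, so your estimate could be days short. PBS provides mostly sodium chloride and no trace metals. Close replicates can all share that handicap, and shrinking droplets show only that fat is being used.

Use the mineral base of the holidic (chemically defined) diet. For one litre:

1. Autoclave 20 g agar in about 850 mL purified water and cool it to about 60°C.
2. Add 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.
3. From separate stocks, add 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O.
4. Make up to volume and pour, leaving out sugars, amino acids, lipids, nucleic acid precursors and vitamins.

These amounts are from memory, so check them against the published formula.

House 15 females per vial at 65% humidity, transfer them every second day and count deaths twice daily. The longest survivors may reach about ten days. Use a pilot curve to plan dissection vials through at least day seven. Oenocytes gain lipid for roughly three days and later lose it, while small droplets appear in the neighbouring fat body after about day five. Your present schedule would miss that reversal.

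The evidence is limited, and the benefit could come from minerals, pH or lower salt. Run PBS agar and water agar alongside, plus mineral medium without acetic acid at matched pH, since the acid supplies about 10 kcal/L. If calorie-free media give different survival times, the shorter time does not reflect reserves alone.

Finally, measure triglyceride and glycogen near death before calling them exhausted, and report survival for your particular medium, strain, sex and temperature.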